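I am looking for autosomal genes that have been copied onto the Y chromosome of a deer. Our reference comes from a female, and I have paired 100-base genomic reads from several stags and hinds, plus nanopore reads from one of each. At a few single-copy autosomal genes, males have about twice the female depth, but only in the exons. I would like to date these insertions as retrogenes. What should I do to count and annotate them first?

Reads from a Y-linked copy have no proper home in a female reference, so they pile onto the autosomal parent wherever they still resemble it. A retrocopy adds depth only to exons because it has no introns. An old, complete duplicate can do the same because its introns have diverged too far for short reads to align. Even sharp edges cannot separate the two, since conservation can drop abruptly near splice sites. Establish the structure before dating anything.

1. Divide each animal's depth by its genome-wide mean, and compute the male-to-female ratio R separately for exons and introns. Extra copies number about 2R − 2, using the exonic value, so doubled depth suggests two. Inspect female coverage, because a poorly covered exon inflates R.

2. Align both nanopore sets with a genomic aligner. Male excess across introns as well as exons, with many more intronic variants, indicates a complete duplicate. That suggests an older copy whose exons experienced purifying selection, although it does not show that the copy functions.

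3. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Genomic reads passing straight from exon to exon support a retrocopy. Standard NGM-LR or BLASR settings can miss these, so flat long-read coverage does not refute one. Keep this pass separate, as it can leave most ordinary genomic reads unmapped.

4. For stags with only short reads, seek exon-exon junctions absent from hinds. Assemble the clipped ends and unmapped mates of exonic reads, and see whether they enter the next exon or a divergent intron. Clipping alone fits both. These checks rest on reasoning, whereas comparing read types has been demonstrated.

5. Require each structure to explain every alignment and recur across stags. Otherwise, annotate amplified exons consistent with either origin.

The evidence for both errors comes from examples in one group of fishes, with no measured frequency or divergence threshold, so let your own reads decide each gene.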